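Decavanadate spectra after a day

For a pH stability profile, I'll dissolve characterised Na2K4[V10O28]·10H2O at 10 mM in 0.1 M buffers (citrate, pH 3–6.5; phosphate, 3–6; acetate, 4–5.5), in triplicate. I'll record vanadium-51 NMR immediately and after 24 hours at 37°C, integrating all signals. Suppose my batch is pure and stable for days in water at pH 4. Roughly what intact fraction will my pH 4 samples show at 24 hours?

Stability in water carries over only if the buffer leaves vanadium alone. A 10 mM cluster solution contains 100 mM vanadium. Citrate binds vanadium(V) strongly near pH 4, forming complexes with one or two vanadiums per citrate, so 100 mM citrate is enough to consume essentially all of it. Decavanadate opens on a rough timescale of hours at 37°C. In water it reforms, but citrate traps the fragments, and a day allows extensive loss.

Phosphate can also react, forming phosphovanadates such as PV14 in acid. Complete conversion would need only about 7 mM phosphate, so supply is ample, although conversion is more favourable below pH 4. Acetate binds too weakly to compete appreciably.

The pH 4 samples will therefore have no single intact fraction. As rough estimates, acetate should retain 90% or more, while citrate should retain only a minority, possibly almost none, with vanadium–citrate signals replacing the three decavanadate resonances. Phosphate will probably lie between them, at a value that needs measuring. The citrate loss reflects ligand attack and should not be plotted as pH instability. The profile is better built from acetate and pH-adjusted water, with the final pH checked and citrate and phosphate reported separately as buffer effects.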